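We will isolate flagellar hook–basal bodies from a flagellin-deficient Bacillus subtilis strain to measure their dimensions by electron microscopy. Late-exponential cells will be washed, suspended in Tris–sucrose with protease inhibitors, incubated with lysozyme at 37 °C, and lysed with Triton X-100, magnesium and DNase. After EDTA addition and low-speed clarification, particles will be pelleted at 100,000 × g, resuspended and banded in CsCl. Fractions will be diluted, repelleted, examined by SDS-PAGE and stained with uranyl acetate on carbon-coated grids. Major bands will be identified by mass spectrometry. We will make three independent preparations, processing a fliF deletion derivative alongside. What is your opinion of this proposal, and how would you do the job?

Picture a Bacillus cell leaving the culture flask. Without flagellin it still builds basal bodies and hooks, and late exponential growth is a sensible time to find them. Hook length is set before filament assembly, so the mutation should not distort that measurement. During washing, the cell loses nutrients and aeration and may begin to autolyse. That would threaten a physiological measurement, but completed hooks and rods are stable assemblies that should outlast an ordinary wash.

Next comes the warm lysozyme incubation. There is no outer membrane to breach, so we do not need EDTA beforehand. Digesting the wall frees the rod, while sucrose supports the protoplast. Bacillus proteases could attack exposed proteins, but washing removes most secreted enzymes and inhibitors restrain the rest. Triton then dissolves the membrane, and DNase gets its magnesium before EDTA arrives, so the order works.

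The freed particle now faces detergent, pelleting and hours in concentrated CsCl. It may well shed its C ring and parts of the export apparatus, but the hook, rod and MS ring are the robust core this kind of preparation recovers. Our dimensions will describe that core. We should also expect no L or P rings, since this organism lacks them. Dilution and repelleting remove salt that would spoil gels and grids. Uranyl acetate and drying can flatten particles somewhat, an ordinary limit of negative staining that affects widths more than lengths.

Could we measure the wrong objects? Defective prophage tails and other large complexes might accompany the particles, but a hook attached to a rod and ring is distinctive. The fliF deletion should lack those structures while retaining most contaminants, and mass spectrometry checks their composition independently.

I would go ahead as planned. I am fairly confident that the risk of misleading dimensions for the isolated core is low, with modest yield the more likely disappointment.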